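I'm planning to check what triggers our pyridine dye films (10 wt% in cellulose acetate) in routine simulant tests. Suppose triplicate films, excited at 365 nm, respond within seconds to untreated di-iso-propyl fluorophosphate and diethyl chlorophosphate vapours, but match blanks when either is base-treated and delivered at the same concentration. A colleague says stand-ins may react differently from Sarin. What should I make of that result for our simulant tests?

I start with what base treatment changes. Both simulants hydrolyse on contact with moisture, giving HF or HCl along with phosphorus acids. A pyridine dye can be protonated almost instantly, and protonation can change its fluorescence much as phosphorylation would. If the intact simulant were the trigger, removing acid while keeping its vapour concentration constant should preserve the response. Here the response disappears for both compounds.

Could the base simply have destroyed the simulant? It would have to remove nearly all of it to give a blank response, and delivery at the same concentration excludes that, provided the figure refers to intact compound in the vapour. Carryover of a volatile base could also suppress the signal, but that is not a realistic concern with a solid or polymer-bound scavenger. If an amine was used, I would repeat the test with a nonvolatile one.

Then there is my colleague's point. Simulants can certainly differ from Sarin in reactivity, and that matters for predicting performance against the agent. But my comparison is between each simulant and the same simulant after treatment, so no behaviour of Sarin could change what triggered these films. Getting the same result with both a fluorophosphate and the more reactive chlorophosphate also makes a quirk of one compound unlikely.

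I would conclude that the rapid response in our routine tests comes from acid impurities protonating the dye, with no detectable response to either intact simulant at these concentrations and exposure times. Earlier response times and detection limits obtained with untreated material should therefore not be reported as organophosphate sensing. I would confirm the assignment by checking that dilute acid vapour alone gives the same spectrum, then include acid-free simulant and an acid-only control in future tests. The response to Sarin remains untested, and these results give no grounds for claiming that the films detect it.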